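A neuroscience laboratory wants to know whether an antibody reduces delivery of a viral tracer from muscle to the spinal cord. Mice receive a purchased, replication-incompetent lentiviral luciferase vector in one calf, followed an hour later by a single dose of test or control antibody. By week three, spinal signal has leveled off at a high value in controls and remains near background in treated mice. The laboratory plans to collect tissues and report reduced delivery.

Clear early scans can mislead when an antibody merely holds back a replicating virus. Infection can rebound two to three weeks after dosing and kill more than two months after inoculation, so survivors need months of observation. Laboratories differ on this, so check it in any infection model you use.

This vector, however, cannot replicate, and no growing reservoir waits in the calf. Collect tissues as planned, compare background-subtracted spinal signal between groups, and report the reduction with a confidence interval. The three-week endpoint answers the question.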